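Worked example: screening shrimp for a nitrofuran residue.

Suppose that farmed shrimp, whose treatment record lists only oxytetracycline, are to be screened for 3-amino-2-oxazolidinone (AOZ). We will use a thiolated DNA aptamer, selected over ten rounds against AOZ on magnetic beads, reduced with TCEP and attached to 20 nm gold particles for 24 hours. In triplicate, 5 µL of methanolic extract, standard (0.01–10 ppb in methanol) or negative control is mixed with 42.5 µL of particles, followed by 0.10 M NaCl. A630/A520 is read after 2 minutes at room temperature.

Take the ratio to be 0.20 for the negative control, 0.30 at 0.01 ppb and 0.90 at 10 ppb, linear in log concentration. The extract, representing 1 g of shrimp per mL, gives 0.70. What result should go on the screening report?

The standards rise by 0.60 over three decades, or 0.20 per decade. A ratio of 0.70 lies two decades above 0.01 ppb, giving 1 ppb, or about 1 ng/mL. Standards and extract share the same solvent and assay dilution, so these cancel, and 1 g of shrimp per mL makes the result 1 µg/kg.

Oxytetracycline might contribute by binding the aptamer or aggregating the gold. However, a residue of roughly 100 µg/kg would give only about 20 nM in the assay, which is unlikely to aggregate particles protected by anchored DNA. It is also structurally very different from AOZ, so substantial cross-binding is improbable. Its presence on the record does not explain away the signal, and use of banned furazolidone would hardly be recorded.

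Extraction with methanol alone would leave protein-bound AOZ behind. That could make the total higher, but would not overturn a positive.

The report should read "Presumptive positive for AOZ, approximately 1 µg/kg (1 ppb), uncorrected for recovery; confirmation by LC-MS/MS required."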